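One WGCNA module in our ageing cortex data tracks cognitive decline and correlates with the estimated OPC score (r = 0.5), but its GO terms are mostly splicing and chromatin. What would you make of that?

I wouldn't call it an OPC module yet. Bulk OPC scores can be unreliable because the markers, at least BRETIGEA's, barely correlate in aged cortex. Splicing and chromatin terms may reflect RNA quality or nuclear RNA content, which could drive both module and score. I'd check four things in order.

1. Correlate the eigengene and OPC score with RIN, postmortem interval, batch and intronic read fraction.
2. Calculate the OPC markers' median pairwise correlation. If it's near 0.1 and random marker subsets give inconsistent scores, disregard the score.
3. Look up the top 20 to 30 hub genes in single-nucleus cortex data. An OPC module should show OPC enrichment, with genes such as PDGFRA and CSPG4.
4. Retest the cognitive association, adjusting for those technical measures, age, sex and neuron score.

If the association survives and the hubs are broadly expressed, describe it as a nuclear regulatory module linked to decline and try replicating it in an independent cohort.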